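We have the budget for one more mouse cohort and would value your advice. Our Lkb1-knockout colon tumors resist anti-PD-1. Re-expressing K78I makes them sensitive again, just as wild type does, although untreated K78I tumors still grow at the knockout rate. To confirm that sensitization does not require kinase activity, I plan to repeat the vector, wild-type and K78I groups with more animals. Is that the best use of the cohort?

Spend the extra animals on D194A, with and without anti-PD-1, alongside your existing groups. K78I is reportedly about one-tenth active, which may suffice for sensitization and near-normal transcription while falling short for growth control. More replicates cannot distinguish that from scaffolding. Before implanting, match protein levels and confirm D194A's inactivity on a phospho-SIK blot that detects under 10% of normal. D194A is knockout-like transcriptionally, but its treatment response needs testing. If it also sensitizes, kinase independence is supported. If only K78I does, low activity is the likelier explanation.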